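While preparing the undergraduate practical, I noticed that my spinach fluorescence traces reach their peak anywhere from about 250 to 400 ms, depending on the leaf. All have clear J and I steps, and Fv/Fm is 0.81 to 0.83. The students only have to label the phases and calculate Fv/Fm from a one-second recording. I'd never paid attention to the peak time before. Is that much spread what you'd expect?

Yes, 250 to 400 ms is a normal spread, and with clear J and I steps and Fv/Fm of 0.81 to 0.83, your spinach looks healthy.

The peak comes when the electron carriers through to the far side of photosystem I have filled up, and that timing varies with leaf age, thickness, chlorophyll content and light history. The top is also broad, so tiny signal differences can move the reported time considerably while barely changing Fm.

Your one-second recording captures it comfortably. Have the students dark-adapt leaves for 20 to 30 minutes, plot time on a logarithmic axis, and label J at about 2 ms, I at about 30 ms and P wherever their own trace is highest.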